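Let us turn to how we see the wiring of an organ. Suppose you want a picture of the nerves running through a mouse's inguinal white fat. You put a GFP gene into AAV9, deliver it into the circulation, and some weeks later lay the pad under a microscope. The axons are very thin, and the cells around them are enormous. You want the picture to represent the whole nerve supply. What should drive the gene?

Pick EF1α. You will be tempted by hSyn1, since most of these nerves make synapsin. Yet that promoter fragment can overlook both TH-positive and CGRP-positive axons, and anti-GFP cannot rescue them. The image looks clean while much of the wiring is absent. EF1α shows both populations, with fewer glowing bystander cells than CAG. Get your selectivity afterwards from counterstains, or from a Cre-dependent construct in a driver line. Not every lab sees the same thing, so first stain a trial pad for TH and CGRP and check that each overlaps your reporter.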